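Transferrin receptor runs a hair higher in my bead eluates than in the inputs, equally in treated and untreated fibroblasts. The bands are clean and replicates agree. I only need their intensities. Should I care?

No, go ahead and quantify them. A slight shift that is the same in treated and untreated cells, with clean bands and agreeing replicates, won't affect your comparison.

The likeliest reason is that eluates and inputs differ in salt, detergent and total protein, all of which can nudge migration. If you biotinylated the cells, the label can also add a little mass.

Use the same size box for each band, centered on where it actually runs, subtract local background, and measure from an unsaturated exposure.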